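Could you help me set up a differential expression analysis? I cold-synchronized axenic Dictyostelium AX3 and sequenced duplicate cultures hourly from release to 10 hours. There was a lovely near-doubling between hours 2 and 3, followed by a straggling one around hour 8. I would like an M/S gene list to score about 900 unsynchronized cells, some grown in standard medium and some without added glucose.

The usual choice would be to call your sharp doubling M/S and compare hours 2–4 with hours 6–8. That can give you a G2 list under the wrong name. Transcripts peak before cells visibly split, and ribosomal and other growth genes are already at their height by hour 3. The M/S markers of undisturbed cells rise little in the first cycle, tend to peak at hours 5–7, and drop steeply by hour 8. Build on the lead-in to your second division instead.

1. Provisionally label hours 5–7 as M/S and hour 3 as the G2 reference. Keep hours 0–2 out of the comparison. This choice matters most.

2. Normalize the libraries and discard poorly detected genes. Express each remaining gene as a percentage of its total across time. If its maximum is more than 1.5 median absolute deviations above its median, file it under its peak hour.

3. Cluster your standard-medium cells without using the time course, and take markers with AUC above 0.8. Look for a cytokinesis cluster and one enriched for translation and oxidative phosphorylation.

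4. Run a hypergeometric test for each marker set against each hourly group, with genes measured in both experiments as background. Adjust your windows to these overlaps. Do not rely on annotations, which make hour 1 look mitotic too.

5. Keep genes that peak in the final M/S window and are significantly above the reference. Average their scaled expression to score each cell.

6. Confirm that the signature rises before the second doubling, falls afterward, and is not mostly ribosomal. Validate with a PCNA reporter if you can, since the clusters helped choose the windows.

The timings come from limited data, and cold-shock distortion is a likely but untested explanation, so do not skip step 4. High scorers probably include late-G2 cells and may make up roughly 30% of a culture. Your glucose-deprived cells may score high while stalled in late G2, so check cell counts before concluding that they are dividing.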